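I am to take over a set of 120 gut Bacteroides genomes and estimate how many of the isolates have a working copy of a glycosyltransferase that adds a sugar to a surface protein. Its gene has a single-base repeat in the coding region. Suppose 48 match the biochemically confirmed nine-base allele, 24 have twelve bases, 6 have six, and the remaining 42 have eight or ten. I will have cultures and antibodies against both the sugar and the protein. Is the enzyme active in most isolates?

These lengths arise because the copying machinery slips on a run of identical bases. Gaining or losing one base breaks the frame, while a change of three keeps it and alters the protein by one residue. My shortcut would be to call six, nine and twelve ON, giving 65%.

But in Neisseria meningitidis, the pilin-modifying enzyme PptA works with eight repeat bases and adds no detectable phosphorylcholine with eleven, both in frame. I can't tell from that whether my enzyme is equally sensitive. If it is, my shortcut overcounts, so I need to measure six and twelve.

First I'll call the 48 confirmed alleles ON and the 42 frameshifts OFF. Then I'll grow a few independent isolates of each unproven length, with a nine-base control and a frameshifted one. I'll resequence the assayed cultures, since the repeat can slip again in the flask.

I'll blot denatured protein for the modification. On meningococcal pilin, sugars can weaken the antibody signal from whole colonies, and I don't want anything similar misleading me. I'll lose information about surface exposure, which my question doesn't need. I'll also probe for the recipient protein, because a blank says nothing about the enzyme if its target is missing.

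I'll make calls only if both controls behave. Consistent modification makes a length ON. Consistent absence with the recipient present makes those isolates OFF, though it won't prove that length did it. Mixed results leave the length unresolved and send me to other genes in the pathway.

Until then, I'll try keeping separate columns for frame and function and quoting a range, from ON/total to (ON + unresolved)/total. That is 48/120 to 78/120, or 40% to 65%. It straddles one half, so I can't yet say "most". Twelve is the commoner unresolved length, and I'll assay it first.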